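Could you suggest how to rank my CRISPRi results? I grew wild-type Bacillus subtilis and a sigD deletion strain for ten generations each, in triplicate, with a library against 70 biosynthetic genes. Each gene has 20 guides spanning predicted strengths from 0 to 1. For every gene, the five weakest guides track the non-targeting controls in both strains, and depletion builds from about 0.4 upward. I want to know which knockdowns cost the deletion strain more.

Rank the genes by the area between their two fitness curves.

That measure can fail when even weak guides deplete a gene heavily. Both curves then sit near the floor, any difference is squeezed into the weakest guides, and you need to compare fitted fitness at zero strength too. Your weakest guides behave like controls in both strains, so that comparison would add little. Your responses unfold within the measured range, where area captures them.

Calculate each guide's log2 fold change relative to the non-targeting controls. For each gene and strain, fit f(s) = B/(1 + exp(−H(s − M))), where s is predicted strength, B the plateau, H the steepness and M the midpoint. Average the deletion curve minus the wild-type curve over s from 0 to 1.

Get 95% intervals from a paired bootstrap that includes replicate variation, and control false discoveries across the 70 genes. Plot mean fitness in one strain against the other to check for a global shift. Genes with reliably negative scores are your candidates for individual retesting.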